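What counts as "no response" depends on which subject was used to set the test. That is the thread in today's reading. An inherited marker displays a thick bundle of mouse axons but misses a second projection, which brighter viral labelling uncovers. Sparse fibres probably carry too little of the marker to be seen.

In culture, stripes of a guidance protein drive off one kind of embryonic neuron while another kind ignores them. At five times the concentration, those cells accumulate on the stripes, probably because signalling is finally sufficient to halt them. Each time, the easy success lends false authority to the blank.

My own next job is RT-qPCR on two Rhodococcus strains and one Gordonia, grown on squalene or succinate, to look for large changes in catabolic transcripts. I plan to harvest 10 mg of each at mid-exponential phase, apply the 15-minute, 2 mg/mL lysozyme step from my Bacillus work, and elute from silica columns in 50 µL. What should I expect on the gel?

I set that step using an obliging organism, and less obliging ones can stay at baseline until the input is far higher. Bacillus is my thick bundle, or my readily repelled neuron, and these strains are the cases that get missed. I should expect faint or empty lanes, which I could easily misread as proof that mycolic acids exclude the enzyme. Unlike the axons, though, the RNA would never have reached the sample, so a brighter stain is no remedy. The lysis itself needs strengthening.

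Both genera give way reliably to concentrated lysozyme. I'll drain the pellets and incubate each in 100 µL at 40 mg/mL for an hour at 37 °C, omitting detergent. The columns stay, since TRIzol after lysozyme rarely if ever gives intact RNA, and steel beads do little better. With that change and DNase treatment, I expect roughly 100–500 ng/µL and a 23S band about one and a half times as bright as the 16S.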